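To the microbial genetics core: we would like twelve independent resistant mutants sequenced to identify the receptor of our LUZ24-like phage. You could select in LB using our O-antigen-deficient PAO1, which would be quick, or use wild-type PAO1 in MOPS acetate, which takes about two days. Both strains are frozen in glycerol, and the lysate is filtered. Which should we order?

Both options change the cell surface on which your selection acts, one through genes and one through nutrition. A selection reveals whatever allows survival under its particular conditions, so those conditions influence which mutants you get, and whether you get any.

Wild-type PAO1 growing exponentially in LB can largely escape these phages, probably because it carries about a tenth as much of their receptor, Psl, as in minimal medium. Removing O-antigen can restore killing, but the survivors may have mutations elsewhere and still adsorb phage. You could pay for twelve genomes and miss the receptor.

Order the wild type, with a pilot, since labs differ on how much medium matters. We would follow 10⁵ CFU/mL for 24 hours at 37°C, with and without phage at MOI 1, in LB and in MOPS with 20 mM acetate, calcium and iron. We will look for visible clearing and a low ratio of infected to control curve area. If acetate delivers both, we will keep it for precultures, selection, three rounds of streaking and retesting, then sequence the mutants alongside their parent.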